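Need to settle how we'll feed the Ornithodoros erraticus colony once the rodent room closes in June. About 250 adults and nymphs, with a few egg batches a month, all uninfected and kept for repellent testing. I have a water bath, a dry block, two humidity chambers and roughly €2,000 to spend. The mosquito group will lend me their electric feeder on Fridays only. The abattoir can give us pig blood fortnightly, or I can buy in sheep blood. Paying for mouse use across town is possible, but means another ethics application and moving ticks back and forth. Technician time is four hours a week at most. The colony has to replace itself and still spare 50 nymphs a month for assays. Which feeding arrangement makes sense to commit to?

Commit to your own membrane feeder with fortnightly pig blood, since pigs are a natural host and batch feeding should fit your technician's hours.

1. Buy three or four jacketed glass feeders and a pump for your bath, allowing roughly €1,000.
2. Defibrinate blood at collection, refrigerate it and use within 48 hours. Source from herds free of African swine fever, which these ticks transmit, and without recent antiparasitic treatment.
3. Feed through thinly stretched Parafilm at 37°C for an hour in darkness, offering each cohort a meal every four to six weeks.
4. Test larvae separately, as they may be too small for membranes. If so, try immersing five, 14 to 32 days old, in 100 µL heparinised blood overnight at 35°C, then rinse, dry and house singly. This suits O. tholozani on cattle blood but is unproven for yours.
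5. Start now, confirming moulting (especially of larvae), hatching and your 50 spare nymphs monthly before June.

Switch to defibrinated sheep blood if abattoir quality varies, and use the Friday feeder for stragglers. Pursue mice only if both bloods fail, or for larvae that won't feed either way.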